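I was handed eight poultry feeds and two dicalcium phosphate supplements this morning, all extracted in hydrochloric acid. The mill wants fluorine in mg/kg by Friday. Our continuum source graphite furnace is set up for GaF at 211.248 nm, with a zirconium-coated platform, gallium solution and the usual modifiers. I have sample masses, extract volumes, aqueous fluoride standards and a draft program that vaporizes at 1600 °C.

My instinct is to keep that heat to break up the calcium salts, but it would work against me. Calcium that is harmless at 1300 °C can lower recovery by about a fifth at 1600 °C, probably by atomizing and forming CaF. Phosphate's overlapping spectrum also grows with heat and pushes readings up. Aqueous standards correct neither error, and I cannot assume they cancel.

So I will settle temperature first. With excess gallium and pyrolysis at 500 °C, I will scan a standard and an extract from 1000 to 1600 °C and work just above the GaF maximum, probably at 1300 °C. The evidence for the size of these biases is limited, so I need my own recoveries with and without calcium and phosphate.

Next I will dilute toward 0.1 mg/L fluoride and spike another 0.1 mg/L at equal dilution. Integrated absorbances give c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). Spiking cannot remove overlap, so dense background structure means diluting further, as far as my blank allows.

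Finally, I will multiply by dilution factor and extract volume, divide by mass, and cross-check with the fluoride electrode.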